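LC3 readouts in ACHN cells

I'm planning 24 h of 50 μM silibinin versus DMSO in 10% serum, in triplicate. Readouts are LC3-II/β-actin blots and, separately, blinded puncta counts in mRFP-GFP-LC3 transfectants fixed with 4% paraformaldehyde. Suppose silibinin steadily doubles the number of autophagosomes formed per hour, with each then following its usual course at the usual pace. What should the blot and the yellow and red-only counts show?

The number of structures at each stage equals their entry rate multiplied by the time spent there. Doubling formation with unchanged lifetimes therefore doubles both yellow autophagosomes and red-only autolysosomes. Autophagosomes turn over in roughly tens of minutes and autolysosomes over hours, so 24 hours should bring both near their new levels, although persistent mRFP may make the red count lag slightly.

Blocked clearance can also raise LC3-II, but the supposition excludes it. In a real experiment, a fusion or acidification block would favour yellow over red-only puncta, and a short bafilomycin treatment would test the distinction. Fixation removes the lysosomal pH gradient and can revive some quenched GFP, but degraded GFP cannot recover. With identical handling and maturation, the same fraction would be misclassified in both groups, preserving the fold changes.

The blot should therefore show roughly twice the LC3-II/β-actin, provided detection is linear. Yellow and red-only puncta per cell should each roughly double, leaving their ratio about unchanged.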